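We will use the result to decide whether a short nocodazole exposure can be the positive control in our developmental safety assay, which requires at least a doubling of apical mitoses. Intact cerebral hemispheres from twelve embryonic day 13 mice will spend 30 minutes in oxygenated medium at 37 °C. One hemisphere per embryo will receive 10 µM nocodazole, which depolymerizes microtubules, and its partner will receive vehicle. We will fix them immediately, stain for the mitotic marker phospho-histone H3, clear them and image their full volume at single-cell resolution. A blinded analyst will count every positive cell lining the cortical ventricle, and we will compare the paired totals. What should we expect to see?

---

The number of apical mitoses depends on how quickly cells arrive and how quickly they finish dividing. Nocodazole prevents finishing by activating the spindle checkpoint. If cells normally spend roughly 30 to 60 minutes at the surface positive for phospho-histone H3, an instant block with unchanged arrivals would add between half and all of the starting count in 30 minutes. Even that ideal case gives only a 1.5-fold to twofold rise, and any delay while the drug penetrates an intact hemisphere lowers it.

Arrivals are unlikely to stay unchanged, though. Radial glial nuclei replicate their DNA away from the ventricle and travel back during G2, pulled by dynein along microtubules. At 10 µM, nocodazole should dismantle those tracks along with the spindle. Cells already at the surface would be held there, and a few nearby would join them, but deeper nuclei would stall and could enter mitosis where they sit. They would stain positive without lining the ventricle, so your count would exclude them. With both entry and exit curtailed, the apical total could barely move even though the drug is working.

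Could something else inflate the ratio? The marker also labels late G2 cells, but it does so in both hemispheres, and their presence in the baseline tends to dilute a fold increase. Dissection stress is likewise shared between partners, so it is unlikely to manufacture a doubling. Nor should sampling noise conceal one, since twelve pairs counted blind throughout their volume remove most of the variation from embryo age and choice of region.

You should therefore expect apical totals close to vehicle or modestly higher, possibly with extra positive nuclei deeper in the ventricular zone. I am fairly confident that the rise will fall short of twofold, though less sure of its exact size. The risk that nocodazole cuts off the supply of the very cells you count is high enough that I would not adopt this exposure as your positive control.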